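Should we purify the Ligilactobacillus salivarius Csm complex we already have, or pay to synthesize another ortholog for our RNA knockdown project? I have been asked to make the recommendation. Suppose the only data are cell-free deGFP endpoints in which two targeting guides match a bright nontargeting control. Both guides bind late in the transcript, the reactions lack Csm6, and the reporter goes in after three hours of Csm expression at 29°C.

Replacing the complex makes sense if it is inactive, and these endpoints can't tell me that. Expressing this kind of Csm ahead of the reporter, without Csm6, can abolish its repression. The evidence is slim and the mechanism unknown, so I need to check in our own mix. The late targets are a second weakness.

I'll add guides against early sites whose flanks can't pair with the crRNA tag, then screen with every plasmid present from the start. Next I'll run the best candidate and a nontargeting guide under both timings, in triplicate from one lot. After 16 hours at 29°C, I'll subtract the mix-only blank and divide by the corrected nontargeting signal for each timing, keeping the raw values in view.

Repression under either timing would favor keeping our complex, with Csm-free and catalytically dead controls to tell me whether cleavage deserves the credit. If neither works, more guides and a small direct cleavage assay come next. My recommendation is to hold the synthesis order and place it only if those also fail.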